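Fly larvae carrying an inactivated neuronal silencer can linger less over dilute pheromone than normal larvae do, possibly because the protein is mildly toxic. Taking them as the baseline understates how much attraction fully silenced animals lose.

The same control protein can slightly reshape a neuron's branches, perhaps through leftover activity. If the working version pushes growth the same way, their difference misses part of the change. Each baseline has already moved toward the result.

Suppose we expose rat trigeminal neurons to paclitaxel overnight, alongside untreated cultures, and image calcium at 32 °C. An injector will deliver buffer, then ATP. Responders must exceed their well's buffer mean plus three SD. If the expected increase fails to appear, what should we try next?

Examine the sham, because whatever it triggers is charged against the treatment. Like the fly protein, injected buffer may be active. Oxaliplatin can make human stem-cell-derived nociceptors respond to it mechanically. Should paclitaxel do so here, elevated cutoffs could conceal sensitization. We already have the untreated group that the fly experiments need, so our repair lies in scoring.

1. Test the suspicion by plotting buffer amplitudes, looking for large responses in treated wells.
2. Before rescoring, fix a ceiling above pooled untreated buffer noise and below clear ATP responses. Stop if these overlap heavily.
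3. Score ATP against each well's buffer mean plus three SD, capped at that ceiling.
4. Separately report the percentage exceeding the ceiling with buffer alone.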